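How can a treatment work while its score hardly moves? Give a susceptible plant a virus resistance gene, and it may carry far less virus and stay much greener, yet curl its leaves as before. A single severity grade, dominated by the curling, records little benefit.

Or give mice a drug that slowly releases carbon monoxide. It can be effective while the target organ shows no measurable rise in the gas, probably because the body's own variable pool obscures a small addition. In each case, the number contains something that the treatment leaves alone.

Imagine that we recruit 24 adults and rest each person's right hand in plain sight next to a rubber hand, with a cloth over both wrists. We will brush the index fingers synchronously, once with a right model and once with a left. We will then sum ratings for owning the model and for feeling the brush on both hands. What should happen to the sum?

Notice that we are adding two different experiences. If only one changes, we keep the variability of both and get the effect of just one. Ownership takes the place of the leaf colour and the added gas, while touch takes that of the curling and the natural pool.

You could not deduce which rating holds steady. It is an observation, so far thinly supported, that with the real hand visible, people feel double touch about as strongly with a wrong-sided model, although they own it less. So expect a modest fall in the sum, with a better than even chance of missing significance and declaring side irrelevant.

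Test side on ownership alone. Choose that outcome in advance, ask whether the model felt like the person's own hand, and apply a paired t-test. Plot touch beside it, and do not take high touch ratings as evidence of ownership.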